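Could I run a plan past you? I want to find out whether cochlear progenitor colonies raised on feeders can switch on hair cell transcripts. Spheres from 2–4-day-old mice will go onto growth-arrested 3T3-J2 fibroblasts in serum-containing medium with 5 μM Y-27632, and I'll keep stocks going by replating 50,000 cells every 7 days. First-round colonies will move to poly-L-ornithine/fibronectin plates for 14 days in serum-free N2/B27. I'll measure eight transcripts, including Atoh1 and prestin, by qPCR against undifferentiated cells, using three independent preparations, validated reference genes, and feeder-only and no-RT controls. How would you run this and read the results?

The main complication is that feeders and progenitors are both mouse cells, so both contribute reference transcripts. If feeders supply half the baseline RNA and disappear during differentiation, a cochlear transcript rises twofold without any induction. Feeder-only controls do not correct this dilution. However, a tenfold artefact would require about 90% feeder RNA, which is unlikely when well-grown colonies are harvested after feeder removal.

Hair cells carried over from the original tissue are another possible source of signal. They do not divide, survive dissociation poorly and are diluted as colonies expand. They would also be present in a matched baseline, so they are unlikely to produce a large, coordinated rise. Drift during weekly passaging does not affect this experiment, because it uses first-round colonies.

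The plan is sound as a test of transcript induction. Remove feeders with a brief differential trypsinisation, then split each colony harvest between immediate baseline RNA and the coated plates. Wash out serum and Y-27632, and collect at day 14, ideally adding day 7 because Atoh1 can peak early. Neonatal cochlea provides a positive control, with older tissue better for prestin. Calculate ΔΔCt within each preparation, and report transcripts undetectable at baseline as newly detected, without a fold change.

A consistent rise of severalfold or more in Atoh1 and other hair cell transcripts, with negative feeder-only and no-RT controls, means the cultures can switch these genes on. Changes near twofold are weak evidence. Prestin appears late, so its absence would not negate early differentiation. Myosin VIIa staining would then show what fraction of cells responded.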